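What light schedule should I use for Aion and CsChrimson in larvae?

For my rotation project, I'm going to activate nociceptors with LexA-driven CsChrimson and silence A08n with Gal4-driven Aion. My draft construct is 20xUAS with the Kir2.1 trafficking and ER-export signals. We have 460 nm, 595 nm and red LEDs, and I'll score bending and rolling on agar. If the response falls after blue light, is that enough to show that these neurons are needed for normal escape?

A before-and-after measurement describes normal escape only if the animals are normal beforehand. With 20xUAS Aion and those signals in A08n, the response is already impaired before blue light. It still falls after blue light, so your proposed result would conceal the problem. Here is what I would do.

1. Change the construct to 5xUAS, which is enough for silencing. You can use pUAST-attB at attP2.

2. Set up the experimental cross plus driver-only and effector-only controls. Keep the nociceptor CsChrimson components in all three.

3. Rear everything in darkness at 25 °C on yeast paste containing 5 mM all-trans-retinal. Handle larvae under dim red light and test about 96 hours after egg laying.

4. Without activating Aion, stimulate the nociceptors and compare the three genotypes.

5. If the experimental larvae differ, exclude stray light, give 595 nm closing light and retest. The cause of the deficit isn't known: dark leak, protein overload and unintended opening by light are all candidates. If behavior recovers, tighten your light control. Otherwise, try lower expression and repeat the comparison.

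6. Once baselines match, record the response, then open Aion with 460 nm light at 0.08 mW/cm² for about 30 seconds. This dim setting avoids activating CsChrimson, so prefer it to the quicker 5 seconds at 8 mW/cm². Record the response again.

7. Close Aion with 595 nm light at 7 mW/cm² and record a third response. Leave 30 seconds of darkness between steps for CsChrimson to recover.

If you later switch to KCR1, start with its validated 20xUAS lines. They leave unlit memory intact with the same signals, though you should expect roughly a quarter of the animals to die during development with a pan-neuronal driver.

For your rotation, base the claim on larvae that start out like both controls, respond less after opening and recover after closing.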